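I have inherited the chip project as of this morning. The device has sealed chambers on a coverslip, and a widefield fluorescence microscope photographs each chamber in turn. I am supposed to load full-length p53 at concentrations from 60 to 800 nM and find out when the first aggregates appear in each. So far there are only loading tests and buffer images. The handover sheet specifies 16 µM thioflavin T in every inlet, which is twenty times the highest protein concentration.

What does the dye need to do here? It only has to make particles detectable, and that requires no molar excess. It will also be shut in with the protein throughout assembly. Since 10 µM ThT can already hold back dilute p53 aggregation, following the sheet could give me late onsets that I would wrongly blame on dilution. The chip offers no protection against that, and I would have no factor to correct it with.

I will filter the stock, determine its concentration by absorbance, and put 1 µM in every inlet. That should show single aggregates while leaving assembly essentially undisturbed.

Support for this value is narrow, though, so my first chip will test it. I will take the lowest protein level that gives measurable aggregation and run it with 0, 0.5, 1, 5 and 10 µM ThT. Afterward I must bring every chamber to one dye concentration without flushing particles out, or unequal staining could disguise a loss. Then I can compare particle number, area and brightness. I want the least dye that works live and agrees with the chamber that started with none.

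Dim images will tempt me to add more. I will first average around 50 exposures of 50 ms and bandpass filter to find the spots. For brightness, I will add up (I − B)/B across each spot, with I the pixel value and B the background.

These aggregates are sticky, so I will follow fixed fields where they grow. My fallback is 30 µL droplets standing away from the walls of a sealed, humidified glass-bottomed dish. I will book up to 72 hours for a pilot, since 60 nM may need a day or more.

If anyone wants mass, I need a soluble protein measurement, because aggregated equals initial minus soluble. Spots below the solubility limit could be soluble oligomers, so I will analyze those separately.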